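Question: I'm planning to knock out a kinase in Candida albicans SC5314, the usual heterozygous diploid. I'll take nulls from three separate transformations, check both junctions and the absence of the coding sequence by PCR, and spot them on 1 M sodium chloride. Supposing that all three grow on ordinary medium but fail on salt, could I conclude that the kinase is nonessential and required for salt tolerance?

Best answer: Most people would ask about a leftover gene copy, but your coding-sequence PCR covers that. I'd look instead at the fact that all three clones must clear the same hurdle, staying alive after the edit. When a manipulation hurts, cells that happen to cushion it are the ones you recover, and starting again applies the same filter. Independently built heat-sensitive yeast strains can all seem rescued by a deletion when they've actually regained their unstable protein, possibly through selected mutations.

Your strain has a ready source of such variation in its differing homologs. Nulls can all carry chromosome-scale loss of heterozygosity (LOH), whether caused by editing or possibly selected because nothing else survives. The kinase would then look less necessary than it may be, and thousands of newly homozygous variants could explain the salt result.

So no, agreement alone supports neither conclusion. Sequence the immediate parent, all three nulls and some other edits made with the same protocol. At sites heterozygous in the parent, plot alternate reads over total reads along each chromosome, and look for stretches at 0 or 1. Tracts found only in nulls suggest selection, especially if they retain the same haplotype around the kinase. If all three have large tracts, report viability only in that altered background, and test salt tolerance against each clone's own add-back.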